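Read hastily, an expression profile of dendritic cells sorted from mouse colon credits them with all the Il6 in the sample. Yet the usual sorting rule also admits atypical macrophages, which are rich in that transcript and lack the marker normally used to reject them. Staining for CD14 and CD26 together separates the two.

A similar misattribution threatens work on the newborn mouse brain. A genetic driver used to destroy thalamic neurons is also weakly active in deep cortex at birth. Neurons there are lost too, probably killed directly, so effects ascribed to the thalamus may have another source.

In each case, a selection rule catches more than its name implies, and the intended cells inherit the traits of the rest.

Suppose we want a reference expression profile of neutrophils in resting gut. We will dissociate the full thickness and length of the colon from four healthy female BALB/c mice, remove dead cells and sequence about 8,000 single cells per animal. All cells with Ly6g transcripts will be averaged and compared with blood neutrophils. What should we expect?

Membership of the group depends on one gene, borrowed from blood and applied to a whole organ. Any other cells expressing it will shape the average in proportion to their numbers. Ly6g thus stands where the sorting rule and the driver stood, and epithelial cells take the place of the macrophages and cortical neurons.

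The distortion will be especially severe here, since neutrophils are scarce in healthy colon and poorly recovered by dissociation. Expect a largely epithelial profile, easily mistaken for a remarkable adaptation of neutrophils to the gut.

The reason is that distal absorptive colonocytes express Ly6g strongly at rest, whereas proximal epithelium expresses little or none. Cells containing both Ly6g and Epcam should therefore not be assumed to be doublets. Annotate the epithelium first, then define neutrophils by Csf3r and Cxcr2 in the absence of Epcam and Krt8. If too few remain for a profile, enrich fresh preparations for leukocytes and apply the same definition.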